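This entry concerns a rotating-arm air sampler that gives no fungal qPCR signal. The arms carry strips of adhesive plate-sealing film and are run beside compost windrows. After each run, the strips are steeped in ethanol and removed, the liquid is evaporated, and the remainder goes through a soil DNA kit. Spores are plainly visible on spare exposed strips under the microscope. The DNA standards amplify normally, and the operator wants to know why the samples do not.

**Suspect the ethanol step first.** However spores reach the adhesive, extracting a dried solvent wash can leave nothing to amplify. Switching to acetone or steeping longer is no dependable cure. The mechanism is unknown, though spores may remain stuck, residue may be lost, or dissolved glue may spoil purification.

**Extract the strip itself.**

1. Curl a 3 × 1 cm piece so that only its edges meet.
2. Put it in a PowerSoil Pro bead tube with 800 µL of lysis buffer.
3. Run two sets of three 45-second cycles at 4.5 m/s, pausing 15 seconds between cycles and icing after each set.
4. Complete the purification and elute in about 36 µL.

**Inspect the adhesive.** It must remain intact after beating. Microseal 'B' holds up, whereas carbon tape can shed clumps and yield no signal.

**Confirm the repair.** Spores dried overnight onto a clean strip should yield roughly as much DNA as an equal aliquot extracted alone. Evidence across samplers is thin, so run this check on yours, especially if the arms are greased.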